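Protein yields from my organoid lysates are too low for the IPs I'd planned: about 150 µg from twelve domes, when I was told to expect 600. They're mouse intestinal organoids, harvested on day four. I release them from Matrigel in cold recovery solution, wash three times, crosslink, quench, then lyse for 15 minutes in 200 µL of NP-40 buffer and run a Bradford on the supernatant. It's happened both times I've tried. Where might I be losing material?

My best bet is the pellet after lysis, because crosslinked organoids extract poorly in 15 minutes of NP-40. Try 30 minutes in RIPA with brief sonication before spinning, provided your antibody tolerates it. If that falls short, halve the crosslinker concentration.

The washes are the next suspect, since organoids stick to plastic and pellet loosely in leftover Matrigel. Allow 30 to 60 minutes for release, precoat tips and tubes with BSA, and spin at 300 to 500 g for five minutes in a cold swinging-bucket rotor. Use protein-free PBS before crosslinking, and check the discarded washes under the microscope.

You may also never have had 600 µg, as day-four cultures can be small and that estimate may assume denser domes or include residual Matrigel.

To distinguish these, split one harvest, crosslink half and lyse both as usual. Heat each pellet in 2% SDS, sonicate, and measure all fractions by BCA, since detergents interfere with Bradford. Protein shifting into the crosslinked pellet means extraction is the problem. If both totals are low and the washes are empty, grow to day six or pool more domes.

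Meanwhile, 150 µg is often enough for a pilot IP and western of an abundant bait.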